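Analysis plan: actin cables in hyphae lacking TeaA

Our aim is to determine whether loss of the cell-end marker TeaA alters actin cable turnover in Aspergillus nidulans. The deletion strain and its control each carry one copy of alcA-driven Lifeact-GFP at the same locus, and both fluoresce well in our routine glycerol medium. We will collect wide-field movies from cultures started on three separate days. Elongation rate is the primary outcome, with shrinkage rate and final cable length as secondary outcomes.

A quick comparison on glycerol would mistake the label's effect for the cells' own behavior. Derepressed alcA makes enough Lifeact to leave cables around sixfold slower in growth and threefold longer, despite normal colonies. Treating both strains alike would not solve this, because stabilization could mask a real difference between them.

**Culture.** All analyzed movies will therefore come from minimal medium with 2% threonine plus a nominal 0.01% glucose. Induction tempered by this trace of repressor yields less Lifeact than glycerol does. Hyphae will grow overnight at 28°C and remain in that medium for imaging.

**Calibration.** Beforehand, we will test 0.005%, 0.01% and 0.02% glucose in our chambers and fix the dimmest condition that permits tracking in both strains. Glucose will be pipetted from a stock, since its absence deforms tips and 0.1% all but extinguishes fluorescence. Spore count, volume and culture duration will be matched to limit differences in glucose depletion.

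**Measurement.** Each tip will be recorded every 150 ms for 45 s. Only cables remaining in focus will be scored. Rates will equal length difference divided by time difference, with growing and shrinking phases analyzed separately. Final length will be taken just before disassembly. We will summarize each culture and compare genotypes across days.

**Acceptance.** Control hyphae should show normal tips, cables of about 2–5 µm and rates of roughly 0.4–0.6 µm/s. If they show long meshes or rates close to 0.1 µm/s, we will increase glucose slightly and repeat both strains.

**Validation.** The medium is not extensively tested, and Lifeact may still have a modest effect. We will gauge this with an independent alcA GFP-tropomyosin strain in 2% glycerol, where that marker approximates native levels. It cannot share the threonine mixture, in which it gives no clear cables. We will not use double labeling as validation, because Lifeact would slow the cables seen in both channels.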